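When does dividing by a control make things less clear? RNA sequencing counts are usually scaled by one factor per sample, as though every gene grew in step with total reads. Many don't, and the leftover trends can make unrelated genes appear correlated or conceal real partnerships.

Chlorine can be measured through its reaction with lead-bearing ions. Phosphorus consumes those ions but reduces the chlorine signal much less, probably because the products also react. Correcting by the remaining ions therefore overstates chlorine. Each correction assumes a relationship between signal and reference that the sample doesn't obey.

**Exercise.**

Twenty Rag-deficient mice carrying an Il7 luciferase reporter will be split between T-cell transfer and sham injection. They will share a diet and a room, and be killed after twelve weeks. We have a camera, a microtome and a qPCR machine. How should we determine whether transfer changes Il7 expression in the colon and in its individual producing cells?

**Solution.** Dividing by β-actin looks natural, but like library size or reagent ions, it is no fixed standard. Transfer reverses overgrowth of the Il7-producing epithelium, a major source of actin RNA. Using the ratio as organ output would overlook that shrinkage, while reading light as expression per cell would mistake it for repression. The parallels call for a better correction, but here both measurements are useful once cell number is known.

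Restoring T cells can lower light and raise Il7/β-actin at once. The likely reason for the rise is that they consume IL-7, releasing the gene from receptor-dependent repression. This isn't seen consistently across labs, so verify it. Image excised colons for total output, then take tissue for qPCR and sections. Estimate producer number from cells per crypt and crypt number. The fold change in light divided by that in producers should agree in direction with qPCR. To establish greater transcription per cell, measure nascent Il7 RNA in sorted epithelium.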